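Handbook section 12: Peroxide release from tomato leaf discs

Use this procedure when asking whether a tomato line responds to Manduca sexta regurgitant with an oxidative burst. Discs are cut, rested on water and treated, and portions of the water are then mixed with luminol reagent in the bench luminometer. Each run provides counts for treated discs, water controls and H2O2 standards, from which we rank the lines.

Regurgitant can block the signal you need. Crude Mythimna loreyi secretions suppress luminescence at just 1:500 and can make responding rice appear silent. Hornworm material may differ, so always perform step 4.

1. Collect from late instars after three or more days on tomato, and reserve a crude reference.
2. Pellet debris and note the liquid volume, because it may swell later.
3. **Dialyze overnight against several changes of cold water, using a 3.5 kDa membrane, and keep the retentate.** Small inhibitors escape while large elicitors stay. Heat is unlikely to help, and dilution weakens both.
4. Spike tissue-free crude and dialyzed samples at working strength with 2 µM H2O2. After five minutes, compare their gains in light with that of spiked water. A large shortfall in the retentate calls for more dialysis and matched standards.
5. Treat discs at 1:100, corrected for swelling, to confirm that activity survives.
6. Read at zero, one, three and five hours against water controls, because the response may take hours. Report baseline-subtracted H2O2.
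7. Attribute rankings to the retained fraction, since small elicitors can wash out.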